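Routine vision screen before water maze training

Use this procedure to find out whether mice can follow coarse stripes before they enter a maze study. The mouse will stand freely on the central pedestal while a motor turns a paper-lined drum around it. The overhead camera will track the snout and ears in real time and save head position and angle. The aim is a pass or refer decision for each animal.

On virtual rigs that rapidly recenter the stripes on the head, mice can become visibly agitated and set off further shifts, so recentering is slowed. Our stripes are on a physical drum that the tracker cannot move. Test in the ordinary way.

1. Center the pedestal and check the lighting, because viewing distance and brightness affect stripe visibility.
2. Let the mouse settle with the drum still, so that handling has less influence on its movements.
3. Record a stationary period to measure spontaneous turning.
4. Rotate at the standard speed for equal periods in each direction, so that a turning preference cannot pass for following.
5. Exclude grooming and mistracked frames after viewing the video, since both produce misleading angles.
6. Smooth the saved angles just enough to remove tracker jitter. They serve only for scoring, and extra smoothing can erase small responses.
7. Compare turning with and against the drum, using the same preset criterion for every mouse to keep decisions consistent. Pass those that meet it, and refer the rest for a retest and eye examination.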